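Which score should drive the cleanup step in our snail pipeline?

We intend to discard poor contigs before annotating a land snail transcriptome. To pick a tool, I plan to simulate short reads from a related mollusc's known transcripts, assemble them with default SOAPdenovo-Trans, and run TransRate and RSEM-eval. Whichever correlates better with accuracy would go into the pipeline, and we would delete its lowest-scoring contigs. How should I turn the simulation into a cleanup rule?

Check how stable the winner is before building a rule on it. In this kind of assembly, some accurate contigs get bottom scores, and including the bottom group puts RSEM-eval behind TransRate, while removing it reverses the order. The group can roughly halve one correlation and hardly touch the other. A single correlation would hide that, and these are also the contigs you plan to delete.

I would do the following.

1. Link contigs to source transcripts by reciprocal best BLAST hit. Compute the nucleotide F-score, which is twice the correctly matched bases divided by the sum of contig and transcript lengths. Record what you do with contigs lacking a partner.

2. Graph both scores against F and count the contigs in each bottom band. Try TransRate's minimum and RSEM-eval at or below zero first, but check that your bands really lie there.

3. Get both Spearman correlations from the full table. Then drop rows flagged by either tool and get both again.

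4. In each table, bootstrap the difference between the correlations, using the same resampled contigs for both tools.

5. Write up both results with their intervals, cutoffs and counts. The reduced table can't stand alone, since you selected it on the scores you are testing. If the lead and its size survive, use the full result to choose. If either changes, say that the choice depends on the bottom group.

Then inspect the accurate contigs in that group, because why they score so badly isn't established. Containment in a longer contig that took their reads supports redundancy. Unique sequence with a few reads of its own points to low coverage, and deleting those would cost you real transcripts.

Adopt automatic deletion only if the group proves to be errors and duplicates you don't need. If it holds accurate, unique sequence, flag the low scorers and keep them for annotation.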